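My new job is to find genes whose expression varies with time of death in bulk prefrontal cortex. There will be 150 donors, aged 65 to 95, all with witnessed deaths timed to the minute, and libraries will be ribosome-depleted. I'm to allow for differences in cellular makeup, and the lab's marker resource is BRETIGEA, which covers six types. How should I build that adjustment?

Unreliable timing would normally be my worry, but these deaths are witnessed.

What I shouldn't do is let a catalogue choose my variables. A list's existence doesn't show that its members move together in my samples, and a summary of members that don't will look as respectable as any other column.

The known offender in this tissue is the oligodendrocyte progenitor (OPC) list, with unexplained median correlations around 0.1, where the others manage 0.4–0.8. Including it would add a largely arbitrary covariate, with effects on my gene list that I can't predict.

So my default is five types: neurons, astrocytes, microglia, oligodendrocytes and endothelium. To confirm, I'll get median pairwise correlations for the top 100 markers of all six. I'll also see whether estimates agree over 100 random selections, each taking 50 of the top 500 markers, or 25 of 250 for OPCs. Types that do badly on both stay out, and the rest enter as SVD scores beside batch, RNA integrity, age and sex.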